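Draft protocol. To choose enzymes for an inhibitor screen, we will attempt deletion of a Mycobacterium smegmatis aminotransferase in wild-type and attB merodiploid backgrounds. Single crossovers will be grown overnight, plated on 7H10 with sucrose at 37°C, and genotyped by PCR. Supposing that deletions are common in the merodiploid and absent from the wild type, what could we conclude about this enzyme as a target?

Comments. The draft would treat the absence of one downstream result as the absence of an underlying capacity. Where that result has requirements of its own, the capacity gets underestimated. An RNA-cutting Cas13d enzyme can look harmless because it spares ribosomal RNA, possibly through substrate preference, even while it disturbs many genes.

The capacity here is growth without the aminotransferase, and the result is a colony that has also come through crossover, mixed culture and sucrose. The second copy might matter only during those stages. You could then spend a whole screen on an enzyme that cells can do without.

You could conclude that recovery differs, which is consistent with essentiality but also with a fully viable null. Add the following before committing to the target.

1. Transform the verified deletion strain with an empty attB vector carrying a different marker, and in parallel with an equal amount carrying the gene.
2. Select only the incoming marker on 7H10 at 37°C, incubating long enough for slow growers.
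3. Screen for loss of the resident marker, and confirm gene loss by PCR and Southern blot.
4. Compare swaps per microgram. Drop the target if yields are similar, sequence very rare nulls for suppressors, and proceed if only the gene-carrying vector exchanges.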